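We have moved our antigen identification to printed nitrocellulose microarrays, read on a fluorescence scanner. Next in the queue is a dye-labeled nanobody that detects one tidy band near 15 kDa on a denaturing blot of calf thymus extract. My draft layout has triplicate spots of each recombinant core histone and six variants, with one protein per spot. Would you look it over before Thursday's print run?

Add spots of assembled H2A–H2B, H3–H4 and nucleosomes, matching the amount of each histone to its solo spot. Your layout isolates partners that overlap on a western, where they can probably reassemble. A dimer-specific nanobody could therefore give that tidy band and miss your entire array.

Should only complexes fluoresce, overlay single-histone spots with soluble partner or buffer, wash, and look for partner-dependent signal. Back this up with an ELISA comparing complexes and subunits. How often nanobodies behave this way is unknown, but the extra spots cost little.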